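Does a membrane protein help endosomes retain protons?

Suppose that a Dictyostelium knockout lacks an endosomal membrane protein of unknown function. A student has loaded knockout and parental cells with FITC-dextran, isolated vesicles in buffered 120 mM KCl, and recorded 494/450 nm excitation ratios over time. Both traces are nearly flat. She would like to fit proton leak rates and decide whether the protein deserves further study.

A leak can be measured only if a gradient remains when recording begins. These vesicles may aggregate and alkalinize when isolated in more than about 25 mM monovalent ions, so two flat traces could mean that both samples have already run down. Adding ATP now is an unreliable rescue.

She should start again with fresh cells and replace the KCl medium at every step. The replacement contains 210 mM sucrose, 20 mM HEPES, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM fresh dithiothreitol, titrated to pH 7.3 with Tris. She should collect vesicles quickly by cold differential centrifugation, keeping sucrose constant and omitting density gradients, which can also cost acidity.

Before fitting, she should convert ratios to pH with standards. Fresh parental vesicles should start near 6.5 without ATP and approach buffer pH with 2 µM nigericin. Only then are the rates worth comparing.

Salt sensitivity is not found consistently across laboratories. Parallel parental preparations at increasing salt and equal osmolarity will show whether it affects hers.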